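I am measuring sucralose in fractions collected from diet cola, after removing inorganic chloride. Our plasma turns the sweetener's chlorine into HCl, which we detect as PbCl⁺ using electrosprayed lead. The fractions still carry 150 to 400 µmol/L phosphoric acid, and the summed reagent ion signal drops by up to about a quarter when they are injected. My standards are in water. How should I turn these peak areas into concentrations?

Calibrate the effect of the acid on sucralose itself. Scaling up by the reagent ion drop would compensate for about three times the loss you are likely to have. Lead is chloride-selective, as its stronger aqueous binding to chloride than to nitrate suggests. Phosphoric acid changes its reagent ions into PbH₂PO₄⁺, which probably remains able to ionize HCl, though less efficiently.

Prepare identical sucralose standards containing 0, 150, 275 and 400 µmol/L phosphoric acid, with a blank for each to catch chloride from the lead solution. Express each net PbCl⁺ area as a fraction of the acid-free one, and call that S. Record the fraction of original reagent ions left, f, as well.

Next, fit S ≈ f + α(1 − f), where α describes the relative reactivity of the converted ions. Use each cola fraction's f to estimate S, and divide its water-calibrated concentration by S. Expect adjustments below about a tenth.

The equation is an unvalidated approximation, and beverages are untested, so confirm that sucralose added to your fractions is fully recovered.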